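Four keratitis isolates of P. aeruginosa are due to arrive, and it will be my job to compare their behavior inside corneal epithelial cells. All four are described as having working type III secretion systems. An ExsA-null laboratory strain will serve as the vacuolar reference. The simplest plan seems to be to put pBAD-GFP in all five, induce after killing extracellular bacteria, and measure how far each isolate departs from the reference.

Identical labeling is tempting, but in PAO1 this plasmid plus arabinose lowers effector secretion in broth. Fewer bacteria also show cytoplasmic spread than with GFP under a type III secretion system (T3SS) promoter. If induction dampens the T3SS during infection, as seems likely, and if my isolates respond like PAO1, they will look misleadingly close to the reference. I cannot use cell death as a safeguard, since PAO1 kills at a similar pace with either label.

The promoter reporter is cheap insurance in these unfamiliar backgrounds. It leaves T3SS-off bacteria dark, so my comparison will cover only the expressing population of each isolate. The reference cannot activate it and needs another label.

I can infect at a multiplicity of 10 and change to 200 µg/mL amikacin with 0.8 µg/mL propidium iodide at 3 hours. Then I can follow invaded cells hourly from 4 to 20 hours.

I will put the reporter in all four isolates. Only the reference will get pBAD-GFP, with 1% arabinose at 3.5 hours.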